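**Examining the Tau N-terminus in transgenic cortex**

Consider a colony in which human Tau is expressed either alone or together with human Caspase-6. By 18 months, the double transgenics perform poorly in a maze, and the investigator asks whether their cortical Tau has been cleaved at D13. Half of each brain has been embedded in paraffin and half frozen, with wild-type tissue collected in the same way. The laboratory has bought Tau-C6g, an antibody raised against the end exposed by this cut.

The frozen halves are the better material. In paraffin sections, Tau-C6g can label neurons even in wild-type mice, whose Tau has no epitope for it. Such labelling should be described as immunoreactivity that does not establish cleavage. A denaturing western blot allows the signal to be compared with a known cleavage product.

1. Homogenize cortex from all three genotypes in RIPA buffer containing protease and phosphatase inhibitors.
2. Prepare the essential standard by incubating about 200 ng of recombinant human Tau with 330 ng of active Caspase-6 at 37°C for one and four hours. Reserve undigested Tau.
3. Prepare a brain-derived control. Heat lysate containing human Tau to 95°C for five minutes and centrifuge to remove endogenous caspases. Precipitate the supernatant with acetone, resuspend in caspase buffer, and digest 100 µg as above, keeping some undigested.
4. Separate the controls and about 20 µg of each lysate by SDS-PAGE, then transfer.
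5. Apply Tau-C6g overnight at 4°C, diluted to recognize digested but not intact recombinant Tau. Use a light-chain-specific secondary to avoid immunoglobulin heavy chains near Tau.
6. Probe parallel membranes for total Tau and with Tau12, which binds residues 9–18. Loss of Tau12 signal with total Tau preserved supports N-terminal cleavage in the digests.

Accept a Tau-sized band only if wild-type brain and undigested recombinant Tau lack it. Assigning it to Caspase-6 further requires an increase over Tau-only cortex.

Absence of a band leaves the question open, particularly when the digested brain control is blank. The antibody can miss cleaved brain Tau, and the blot is not yet proven to detect cleavage in vivo. Masking by post-translational modifications is an untested explanation.

The evidence for this advice is limited and qualitative. Another staining protocol might serve, provided that epitope-free tissue stays blank and preadsorption with cleaved Tau removes the signal.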